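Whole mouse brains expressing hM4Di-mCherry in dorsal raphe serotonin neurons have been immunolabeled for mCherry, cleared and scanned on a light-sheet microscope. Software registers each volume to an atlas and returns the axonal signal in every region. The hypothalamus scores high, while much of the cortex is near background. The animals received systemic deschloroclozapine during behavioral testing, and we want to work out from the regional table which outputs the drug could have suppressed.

Let L be a region's length of transduced axon, r the receptor per unit length, and g the detection gain. Since the tag is fused to the receptor, background-subtracted signal is approximately S = g × r × L.

Low S can therefore reflect low r despite substantial L. Antibodies raise g but leave r unknown. Inhibition at cell bodies requires no axonal receptor, so potential exposure follows L.

To estimate L, image an unfused reporter, which fills axons more evenly, in comparably transduced, identically processed brains. Count any additional territory as potentially suppressed.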